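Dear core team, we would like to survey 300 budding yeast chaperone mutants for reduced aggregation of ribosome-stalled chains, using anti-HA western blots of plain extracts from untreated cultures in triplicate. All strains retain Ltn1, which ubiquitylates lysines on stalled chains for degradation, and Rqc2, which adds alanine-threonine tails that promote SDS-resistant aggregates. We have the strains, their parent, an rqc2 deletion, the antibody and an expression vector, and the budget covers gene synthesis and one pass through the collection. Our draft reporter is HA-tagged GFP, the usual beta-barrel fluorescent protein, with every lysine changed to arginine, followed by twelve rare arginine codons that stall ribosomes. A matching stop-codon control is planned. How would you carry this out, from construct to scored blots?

The screen requires a stalled chain that escapes Ltn1 and aggregates because of its alanine-threonine tail. Removing lysines should largely provide the escape, and the HA epitope introduces none. The added arginines could create premature stalls, but common codons avoid that. The terminal stall should still recruit Rqc2, which does not depend on ubiquitylation.

The substitutions also affect the carrier. GFP must fold into a tightly packed barrel, and replacing about twenty lysines is a substantial risk to folding even though charge is conserved. Lost fluorescence would not matter on an HA blot. However, a misfolded barrel would be a chaperone client in its own right, so the very mutations being screened could change its solubility or turnover regardless of tail handling. The stop-codon control might reveal this, but could not repair it, and would miss aggregation requiring both a misfolded body and a tail.

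Restoring lysines would bring back Ltn1 targets, while deleting LTN1 throughout would mean rebuilding 300 strains. Nothing in the readout requires GFP, so replacing the carrier is simpler. Confidence in avoiding the mutated barrel is fairly high, but whether a replacement yields enough aggregate in untreated cells remains uncertain.

The chosen construct is an N-terminal HA tag, a soluble, hydrophilic, lysine-free carrier of roughly 150 residues with no fold to maintain, and the twelve rare codons. Vector junctions must also encode no lysine. Two or three carrier candidates should be synthesised, each with its matching stop placed before the stall.

These are first tested in the parent and the rqc2 deletion. An acceptable reporter gives a tailed smear and measurable SDS-resistant material in the parent, with both absent from the deletion and the stop control. If none passes, the collection stays unspent.

The best reporter then goes into all 300 strains, with three independent log-phase cultures each. Extracts are prepared identically without pelleting away aggregates, and the stacking gel is transferred too. Each lane is scored as SDS-resistant signal divided by total HA signal, relative to the parent on the same blot, with reproducibly lower fractions called as hits.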